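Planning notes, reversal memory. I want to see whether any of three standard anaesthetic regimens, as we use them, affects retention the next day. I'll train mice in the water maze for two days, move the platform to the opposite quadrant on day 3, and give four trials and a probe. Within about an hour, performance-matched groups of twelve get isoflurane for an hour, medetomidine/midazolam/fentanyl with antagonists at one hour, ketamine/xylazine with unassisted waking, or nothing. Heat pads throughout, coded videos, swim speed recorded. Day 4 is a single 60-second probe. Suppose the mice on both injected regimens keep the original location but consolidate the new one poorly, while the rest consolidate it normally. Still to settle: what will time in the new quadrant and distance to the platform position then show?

Ketamine/xylazine will probably keep mice down longest, so unequal recovery could contribute to a deficit. However, you are comparing regimens as used, which includes their duration and the antagonists' own actions. This only limits attribution to a particular drug.

Lingering sedation or eye damage could also impair the probe. Your heat pads limit cooling, a day should clear most sedation, and swim speed will expose sluggishness. Eyes stay open under anaesthesia, so lubricate them, but poor vision would degrade searching at both locations and would not produce a focused preference for the old one.

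Under your supposition, both injected groups should spend less time in the new quadrant and have a greater mean distance to the new platform position than the isoflurane and untreated groups, which should look alike and favour the new site. Because the retained location is directly opposite, it pulls the impaired mice away, so their new-quadrant time may fall to or below the 25% chance level. Score the old location too, where they should spend more time and swim closer. That distinguishes poor retention of the reversal from general disorientation.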